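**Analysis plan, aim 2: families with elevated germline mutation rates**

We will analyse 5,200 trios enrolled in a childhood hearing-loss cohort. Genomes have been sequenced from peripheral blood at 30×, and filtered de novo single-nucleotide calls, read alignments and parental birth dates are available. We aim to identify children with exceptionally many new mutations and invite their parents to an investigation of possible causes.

Counts will be regressed on both parental ages using an identity-link negative binomial model. Candidates will have positive studentized residuals significant at 0.05/5,200 (t distribution, 5,197 degrees of freedom).

No family will be classified on count alone. An acquired deletion dominating a parent's blood can make transmitted variants appear de novo, and depth thresholds, allele balance and phasing do not exclude this.

The primary safeguard will therefore be a chromosomal map of each candidate's calls. Where calls concentrate in one region, we will compare parental heterozygous-to-homozygous ratios with the cohort's and search retained and rejected sites for parental alternate reads. Loss of heterozygosity with trace reads in the same parent will be classed as artifact. Unresolved cases will be tested in a second tissue from that parent. Evidence is too sparse to substitute a count threshold for this review.

Affected regions will be masked, and residual counts consistent with age will be recorded as showing no germline elevation. We will then refit without artifactual and low-quality trios and review any new candidates identically. Only families with genome-wide excesses will proceed to causal investigation.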